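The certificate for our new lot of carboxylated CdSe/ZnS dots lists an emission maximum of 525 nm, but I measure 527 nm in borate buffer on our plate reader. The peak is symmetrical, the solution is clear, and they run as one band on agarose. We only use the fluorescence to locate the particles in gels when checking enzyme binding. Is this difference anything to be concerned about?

No, a 2 nm difference is nothing to worry about. It is within the usual wavelength accuracy of a plate reader, and the manufacturer will have used a different instrument and possibly a different buffer. A symmetrical peak, a clear solution and a single band all point to well-dispersed dots, and your gel imager will see them just the same.

Note 527 nm as your reference for this lot and carry on with the binding checks. Run a dots-only lane from the same lot on each gel, since mobility can vary between lots and that is your baseline for an enzyme-induced shift.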